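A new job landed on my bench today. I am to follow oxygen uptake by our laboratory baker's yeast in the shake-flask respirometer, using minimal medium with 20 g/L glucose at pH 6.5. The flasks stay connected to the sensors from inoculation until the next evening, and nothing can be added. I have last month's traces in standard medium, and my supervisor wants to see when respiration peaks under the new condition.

Splitting the nitrogen comes first: I need 2.5 g/L ammonium sulfate and 2.5 g/L urea, in base containing no other ammonium. Urea's upward pull offsets most of ammonium's acidification without sacrificing growth. Going all the way to urea would raise pH and could delay my peak. So could generous buffering, since only 35 mM citrate-phosphate stretches lag at neutrality. With the blend, I can manage on 14.2 mM Na₂HPO₄ and 2.9 mM citric acid, sterilized by filtration to spare the urea. Those buffer amounts are interpolated, so I'll verify starting and final pH in a practice flask.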